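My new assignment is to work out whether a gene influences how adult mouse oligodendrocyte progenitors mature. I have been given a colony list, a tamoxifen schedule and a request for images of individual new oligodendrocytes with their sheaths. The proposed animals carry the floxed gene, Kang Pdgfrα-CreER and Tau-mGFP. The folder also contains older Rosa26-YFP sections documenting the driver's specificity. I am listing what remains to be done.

The validation used a different reporter. With Tau-mGFP, Kang can obscure individual cells under CNS-wide GFP at one week or one month, even following a lone tamoxifen dose. I will therefore trace using Rivers Pdgfrα-CreERT2, expecting green progeny and some green progenitors. Support for this warning is narrow, so I need a pilot showing distinct cells at both times, with vehicle and Cre-negative controls. Since Rivers misses about half the progenitors, I will corroborate the phenotype by counting new EdU-positive, CC1-positive oligodendrocytes in EdU-treated Kang mice free of Tau-mGFP.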